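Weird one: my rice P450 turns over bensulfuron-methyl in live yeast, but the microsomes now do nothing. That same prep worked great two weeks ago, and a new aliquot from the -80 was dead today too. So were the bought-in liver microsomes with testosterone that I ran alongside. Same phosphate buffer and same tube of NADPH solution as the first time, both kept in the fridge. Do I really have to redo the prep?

Probably not. My bet is the NADPH, which degrades in solution, particularly in phosphate or unbuffered water, and shouldn't be trusted after two weeks in the fridge. Two unrelated microsome preparations failing together points strongly to something they share.

1. Make fresh NADPH from dry powder and repeat both assays at 1 mM final, with old NADPH and no NADPH alongside. If only the fresh solution works, you're done.

2. For a quicker check, dilute the old stock to a nominal 0.1 mM and read it at 340 nm. Expect about 0.62 in a 1 cm cuvette. A much lower reading confirms that it has gone off. Check the new solution too, since damp powder also deteriorates.

3. If good NADPH rescues neither assay, make fresh buffer and check its pH and the incubation temperature. Spike a product standard into a stopped reaction, or reinject an old positive sample, to check detection.

4. Only if the liver microsomes recover and yours stay dead should you suspect the prep. Try fresh bensulfuron-methyl, then check cytochrome c reductase activity and, if expression is high enough, a CO difference spectrum before remaking it.

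In future, make NADPH on the day or keep single-use aliquots at -80 °C in Tris at pH 8 or slightly above.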